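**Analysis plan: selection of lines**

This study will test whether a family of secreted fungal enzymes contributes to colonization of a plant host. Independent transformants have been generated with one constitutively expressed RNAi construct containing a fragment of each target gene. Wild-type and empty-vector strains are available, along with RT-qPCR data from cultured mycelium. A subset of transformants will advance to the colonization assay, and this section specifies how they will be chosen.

Lines are customarily selected on culture data, but targets silenced there can escape or be overexpressed during colonization. We will therefore base selection on colonized tissue from the host used for phenotyping, sampled at early and established stages. Each target will be normalized to stable, fungus-specific references and expressed relative to wild type in that host at the same time. Lines will advance on their results for every gene, without averaging across the family. Should a target escape in all lines, we will redesign the construct or confine our conclusions to the silenced genes.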